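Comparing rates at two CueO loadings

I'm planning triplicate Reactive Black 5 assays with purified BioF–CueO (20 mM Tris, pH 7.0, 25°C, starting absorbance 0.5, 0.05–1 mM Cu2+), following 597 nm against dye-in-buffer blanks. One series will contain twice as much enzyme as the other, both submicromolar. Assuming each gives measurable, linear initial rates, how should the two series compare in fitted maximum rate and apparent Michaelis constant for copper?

CueO is a multicopper oxidase whose activity rises as added copper occupies a labile site that relays electrons from substrate towards oxygen. Rate scales with enzyme concentration, while site occupancy depends on available copper. Even 0.05 mM copper exceeds the enzyme more than fiftyfold, so depletion is negligible, and Tris binds copper equally in both series.

The blanks would miss direct oxidation by Cu2+, but without peroxide, Tris-bound copper at pH 7 and 25°C is too weak an oxidant to bleach this resistant azo dye appreciably during an initial-rate measurement.

Doubling the enzyme should therefore double the fitted maximum rate and leave the apparent Michaelis constant for copper unchanged, within fitting error.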